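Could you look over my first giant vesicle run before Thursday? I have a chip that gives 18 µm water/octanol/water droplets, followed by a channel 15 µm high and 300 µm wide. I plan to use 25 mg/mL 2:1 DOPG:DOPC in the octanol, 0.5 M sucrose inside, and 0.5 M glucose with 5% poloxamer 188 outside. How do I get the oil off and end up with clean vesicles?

Test the surfactant level before committing to a full run. Your solutions lack glycerol, and in that case 5% poloxamer can tear the membrane while the octanol withdraws. Outcomes vary among labs from almost complete loss to reliably intact vesicles, and nobody has established why.

Make a small batch with dye in the core and a fluorescent lipid. Count filled vesicles, since detached oil appears whether they survive or not. If they hold their dye, keep your recipe. If you find a glowing background and few vesicles, try 0.1% w/v poloxamer outside and 0.02% inside.

Lingering oil caps would mean that separation has stalled. The remedies come from a single setup, so confirm them on your chip. Your diameter-to-height ratio is already a suitable 1.2. Set total flow near 16 µL/h, which gives about 1 mm/s, and provide 30 mm of channel for 30 seconds of travel. If caps remain in these salt-free solutions, increase the lipid concentration or DOPG share, and only then spin at 2,000 × g for one minute.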